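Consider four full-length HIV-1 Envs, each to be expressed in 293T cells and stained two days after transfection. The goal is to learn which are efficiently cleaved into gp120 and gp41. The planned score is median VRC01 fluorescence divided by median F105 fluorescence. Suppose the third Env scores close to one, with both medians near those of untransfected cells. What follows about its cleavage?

Keep that Env, and compare PGT151 and F105 separately with 2G12 or PGT121, using a marker whose epitope it carries. Each signal is roughly background plus expression multiplied by binding per Env. Dividing VRC01 by F105 cancels expression only when background is negligible. When both bind poorly, you divide background by background, however much Env is present. Thus JRCSF, well expressed and behaving as efficiently cleaved on 293T cells, barely stains with VRC01 or b12, which nevertheless neutralize its pseudovirus. A marker outside the CD4 binding site supplies a usable denominator. Count strong relative PGT151 and weak relative F105 binding as indirect support for cleavage.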